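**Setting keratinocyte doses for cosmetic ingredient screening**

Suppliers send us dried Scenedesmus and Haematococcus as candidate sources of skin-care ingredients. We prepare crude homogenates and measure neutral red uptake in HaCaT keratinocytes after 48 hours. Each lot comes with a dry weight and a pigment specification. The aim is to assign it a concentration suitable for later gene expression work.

Simply diluting homogenised powder can force doses far too low, because dried-on cultivation residues may harm cells. Removing them before disruption matters most.

1. Disperse 1 g in isotonic medium to 10 mL, mixing gently so the algae retain their contents.
2. Centrifuge just enough to pellet, replace the medium and centrifuge again. Retain both washes, which hold solutes that filtration would miss.
3. Refill to 10 mL and bead-homogenise at 4°C until microscopy shows breakage. Clarify at 200 × g for 10 minutes to keep pigments suspended.
4. Titrate beside unwashed homogenate from 1% to 0.0001% w/v, counting the stock as 10%. Each lot needs this, since gains range from modest to hundreds of times or more.
5. Allow all 48 hours, because support for this procedure comes only from brief exposures.
6. Assay equivalent doses of the washes, as the harmful material remains unidentified. Repeat washing if the last causes damage.
7. Check both fractions for protein and pigment, since useful ingredients can escape. Screen both if soluble actives interest you.
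8. Assign half the washed limit as a margin, and verify viability.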